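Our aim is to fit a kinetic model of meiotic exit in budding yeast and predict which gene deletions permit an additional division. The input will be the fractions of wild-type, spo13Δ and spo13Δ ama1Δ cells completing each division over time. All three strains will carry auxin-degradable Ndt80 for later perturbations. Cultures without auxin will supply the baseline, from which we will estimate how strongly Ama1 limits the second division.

Fit the baseline to untagged strains, and enter tagged NDT80 as a separate mutant allele. Without induction, and even without TIR1, the degron reduces Ndt80 roughly tenfold. Wild-type divisions barely change, but about half of spo13Δ cells and most double mutants divide twice, whereas both divide once when untagged. A model treating tagged cultures as normal would build this suppression into its parameters and pass it on to every prediction.

We will collect parallel time courses for all three genotypes, each with and without the tag. Ndt80 will be quantified at matched stages with an antibody against the protein, so that both forms are detected, and those levels will be supplied to the model. Reduced dosage will be the working explanation for the rescue, as it is likely but unproven.

Any difference between the tagged mutants will be assigned to loss of Ama1 in that background. We will predict new deletions only from parameter sets that reproduce a single division in both untagged mutants.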